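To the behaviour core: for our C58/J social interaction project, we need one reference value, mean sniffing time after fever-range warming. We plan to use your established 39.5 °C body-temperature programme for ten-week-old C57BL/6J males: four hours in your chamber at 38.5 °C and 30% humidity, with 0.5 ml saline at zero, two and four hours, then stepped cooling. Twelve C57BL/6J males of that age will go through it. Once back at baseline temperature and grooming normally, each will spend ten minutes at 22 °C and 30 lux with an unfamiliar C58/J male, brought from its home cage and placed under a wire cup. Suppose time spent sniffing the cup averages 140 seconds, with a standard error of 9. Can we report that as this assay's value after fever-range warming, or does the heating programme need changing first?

The first thing I want to settle is which animals get heated. A chamber setting that holds one strain at 39.5 °C could overshoot or undershoot in another, and your project concerns C58/J. But the mice going into the chamber are ten-week-old C57BL/6J males, exactly those for which the programme is established. The C58/J male comes from his home cage and is never warmed, so his heat tolerance does not enter into it.

Could dehydration or lingering heat distort the sniffing? Assuming a 25 g mouse, your 1.5 ml of saline is about 6% of body weight, a substantial replacement, and you are keeping the established duration, humidity and cooling. You also wait for baseline temperature and normal grooming. That does not exclude subtler fatigue or stress, but those are part of the state after this procedure. They would matter if you claimed that temperature itself changed sociability, which would need a sham group. A single descriptive value makes no such claim.

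I also wonder about the partner, since C58/J mice can show repetitive jumping and unusual social behaviour. That may influence how much attention the cup attracts, but this partner is part of the assay you are defining. Likewise, cup sniffing includes some interest in the object, which is fine provided the measure keeps that name. The conditions of 22 °C and 30 lux are ordinary ones.

As for the number, 140 seconds is about 23% of the session, well clear of floor and ceiling. A standard error of 9 with twelve mice implies a standard deviation near 31 seconds and a 95% confidence interval of about 120 to 160 seconds, which is adequate for a reference mean.

I am confident you can keep the heating programme unchanged. Report 140 ± 9 seconds (mean and standard error, twelve mice) as the time C57BL/6J males spend sniffing a cup holding an unfamiliar, unheated C58/J male after recovery from fever-range warming.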